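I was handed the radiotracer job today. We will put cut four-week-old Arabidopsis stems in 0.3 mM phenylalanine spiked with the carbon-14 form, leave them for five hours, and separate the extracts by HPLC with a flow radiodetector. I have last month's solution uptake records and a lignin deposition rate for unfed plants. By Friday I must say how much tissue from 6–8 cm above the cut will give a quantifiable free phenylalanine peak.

My first thought is to take the absorbed activity, subtract lignin demand, and spread the remainder over the stem. That could put me a hundredfold too high. Lignification seems limited by phenylalanine supply, so my unfed rate probably understates consumption during feeding. Activity I cannot account for need not be free phenylalanine, either.

Position matters most. Everything passes through the lignifying base, which appears to capture much of it, and changing the isotope won't alter that. I should expect free label above the first 2 cm to be 20–30 times lower than at the base, even with uniform native pools.

I'll measure the basal phenylalanine peak in dpm per gram and divide by 30 to be cautious. The mass I need is then the detector's quantification limit in dpm divided by (predicted dpm per gram × recovery × fraction injected).

That ratio rests on narrow evidence, so I'll first run rinsed, consecutive 2 cm pieces. I need the separated peak from each, since total counts would include phenylalanine's products.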